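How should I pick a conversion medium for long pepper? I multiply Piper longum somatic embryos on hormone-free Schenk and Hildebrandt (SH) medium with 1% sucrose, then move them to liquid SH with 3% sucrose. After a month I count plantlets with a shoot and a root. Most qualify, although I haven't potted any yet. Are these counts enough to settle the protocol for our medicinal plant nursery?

Best answer: First test the conversion sugar, and follow the plants into soil. A weak root and a sturdy one score the same in your counts.

In black pepper, 3% sucrose converts most embryos but gives weak taproots and glassier plantlets, so expect about half to die during hardening. With 3% glucose, taproots grow thick and branched, and nearly all plants establish. That evidence is narrow, and some species prefer sucrose or maltose, so long pepper needs its own comparison.

Leave multiplication unchanged. Prepare hormone-free liquid SH at pH 5.8 with either 30 g/L glucose or 30 g/L sucrose, using at least three flasks of each. Add about 50 mg of torpedo to cotyledonary embryos per 50 mL, shake at 25°C under 16-hour days, and renew the medium on day 15. Around day 30, score taproot thickness, branching and glassiness. Pot both groups, keep them under moistened clear bags for 15 days, and count those that establish.

Multiply the fraction converted by the fraction surviving, and adopt whichever sugar gives the larger product.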